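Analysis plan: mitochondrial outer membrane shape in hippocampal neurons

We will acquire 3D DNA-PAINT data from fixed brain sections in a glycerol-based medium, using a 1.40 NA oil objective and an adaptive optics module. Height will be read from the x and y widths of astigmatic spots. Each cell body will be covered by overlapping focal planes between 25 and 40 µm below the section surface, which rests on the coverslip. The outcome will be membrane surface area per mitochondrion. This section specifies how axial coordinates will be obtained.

Every plane lies tens of micrometres from the coverslip, beneath glycerol-mounted tissue viewed through an oil objective. Under these conditions, fixed astigmatism loses axial encoding even after adaptive correction, and adjacent planes fail to join. Calibrating again at depth cannot repair this, because axial error is approximately width-difference uncertainty divided by the calibration slope, which would remain shallow.

We will therefore simulate the point spread function for our objective and medium at every planned depth. For each, we will select the astigmatism amplitude that reproduces the near-coverslip curve of width difference against z. That amplitude, rising with depth, will be applied in addition to the adaptive correction.

This approach is established to 50 µm in antibody-stained rat cortex in glycerol buffer at 1.49 NA. Because our configuration differs, a pilot will scan embedded beads through known z steps, shallow and deep, with correction and fixed astigmatism. After allowance for focal shift, a clearly reduced slope at depth will indicate encoding loss.

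Surface areas will be calculated from volumes acquired with the depth-specific amplitudes.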